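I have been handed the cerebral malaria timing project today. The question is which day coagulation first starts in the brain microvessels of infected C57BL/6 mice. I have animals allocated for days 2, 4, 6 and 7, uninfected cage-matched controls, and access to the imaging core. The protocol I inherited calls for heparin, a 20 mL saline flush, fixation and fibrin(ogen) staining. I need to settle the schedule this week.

That protocol would probably put onset days late. The earliest coagula are mobile and transient, so heparin would suppress them and flushing could remove them. I need a readout without perfusion.

I will omit heparin, inject fluorescent fibrinogen 48 and 24 hours ahead, and record 15–45-minute two-photon movies through thinned skull in infected and control mice. I will count bright moving aggregates separately from fixed plugs and date cortical onset from their first excess over controls. Washout remains unproven, so I will then perfuse those brains and check what the sections miss.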